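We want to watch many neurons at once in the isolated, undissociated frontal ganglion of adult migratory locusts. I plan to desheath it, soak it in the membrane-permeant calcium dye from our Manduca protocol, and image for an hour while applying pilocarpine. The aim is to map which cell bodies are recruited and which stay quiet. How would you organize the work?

Establish that the indicator works before calling any cell quiet. In cultures of this locust's neurons, several familiar AM dyes leave almost no usable signal in the cytosol. Cal-520 AM succeeds in cultured fifth instar antennal lobe neurons, making it your first candidate, but whole adult ganglia need their own test.

1. Assign matched ganglia to Cal-520 AM, your Manduca dye or no dye.
2. For Cal-520, begin with the culture conditions: a 10 minute wash in L15 plus 10 mM HEPES, pH 7.3, followed by 8 µM dye in that medium for 90 minutes at 30 °C.
3. Wait your usual hour, then apply vehicle, 10 µM carbachol and finally 5 µM calcimycin with calcium in the bath.
4. Accept a dye if fluorescence is diffuse within cells and both responses stand clearly above vehicle and unloaded controls.

Should both fail, inspect loading, tissue health, reagents and optics. Stay with yours if it is acceptable and reveals roughly as many responding cells as Cal-520. Otherwise take Cal-520, provided it meets the criteria. End each mapping session with calcimycin, and mark cells as quiet only if they respond to it.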